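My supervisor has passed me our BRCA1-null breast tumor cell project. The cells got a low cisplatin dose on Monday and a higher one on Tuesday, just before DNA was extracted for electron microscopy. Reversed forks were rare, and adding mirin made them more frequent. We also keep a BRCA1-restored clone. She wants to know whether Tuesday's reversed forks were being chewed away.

I cannot tell from this rescue. Monday's dose may have favored repriming, and mirin, which also suppresses detectable gaps, might turn those forks toward reversal, though that is unproven. I will measure degradation on matched DNA fibers, with Tuesday's dose alone as the positive control, and count reversal without mirin in the restored clone, with and without Monday's dose. Mirin-sensitive tract shortening would support degradation. Intact tracts, more gaps and reduced reversal in the protected clone would suggest that reversed forks rarely formed, although fibers miss short resection.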